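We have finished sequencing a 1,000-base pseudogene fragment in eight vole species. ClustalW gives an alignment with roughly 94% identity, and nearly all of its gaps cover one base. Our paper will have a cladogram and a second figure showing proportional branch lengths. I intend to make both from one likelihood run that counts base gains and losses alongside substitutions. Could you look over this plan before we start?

Plan on two runs. Make the cladogram with gaps entered as missing, and use your indel run for the proportional lengths, noting any conflicting clades. Your model's topological advantage depends on correct homology, and ClustalW's compressed columns can turn it into a narrow disadvantage even for voles this similar. Agreement in scaled branch lengths tends to hold up better. Neither outcome is certain for one locus, so rehearse on simulated pseudogenes. Remove their gaps and realign before judging either run, because the simulator's own alignment would flatter the indel model.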